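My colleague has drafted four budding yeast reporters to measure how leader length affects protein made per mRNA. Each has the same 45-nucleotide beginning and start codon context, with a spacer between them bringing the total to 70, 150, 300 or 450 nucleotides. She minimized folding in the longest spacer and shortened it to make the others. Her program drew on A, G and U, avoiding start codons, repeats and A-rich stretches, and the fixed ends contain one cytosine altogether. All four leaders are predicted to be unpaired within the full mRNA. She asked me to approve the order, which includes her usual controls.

The order can go ahead as drafted. The question to ask of a series like this is whether anything repressive increases along with length. When a program is free to use all four bases, selection against folding can enrich short C-rich motifs that inhibit initiation in yeast. Each longer construct then contains more of them, and a modest length cost can look several times larger. Such a series needs to be redesigned with those motifs excluded.

Her spacers, however, contain no cytosine. Both implicated motifs require adjacent cytosines, and the single cytosine in the fixed ends cannot supply a pair, even at a junction. The motifs therefore cannot accumulate. Shortening the spacer also leaves the sequence beside the cap intact, so every construct offers the initiation complex the same landing site. Minimizing folding once and making shorter versions is a sound approach here.

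She should build the four reporters and their controls, confirm the transcript starts, and plot protein per mRNA against length. If the controls behave, she can read a smooth decline as the cost of added leader in this reporter.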